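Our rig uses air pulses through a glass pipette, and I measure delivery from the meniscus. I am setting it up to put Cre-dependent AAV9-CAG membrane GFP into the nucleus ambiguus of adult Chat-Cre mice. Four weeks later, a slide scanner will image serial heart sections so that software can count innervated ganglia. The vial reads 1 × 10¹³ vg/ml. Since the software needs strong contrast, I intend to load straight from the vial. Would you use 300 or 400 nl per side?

**Accepted answer:** I would use 150 nl of a tenfold dilution, on the right side only. There are reports of sudden toxicity two to three weeks after AAV delivery to the mouse ventrolateral medulla. That falls before your harvest, and a mouse that looks fine after surgery can still be affected. Nobody has established why, although the area is essential for breathing, swallowing and blood pressure control. The concern applies whether air or a plunger drives the injection.

1. Combine 2 µl of virus with 18 µl of chilled sterile PBS to reach 1 × 10¹² vg/ml. This matters most.
2. Calibrate each pipette so that small pulses add up to 50 nl. Deliver that amount at three rostrocaudal positions roughly 300 µm apart, since cardiac neurons are spread along the nucleus. Leave the tip in for five minutes each time.
3. Log the dose using vg = titer (vg/ml) × volume (nl) × 10⁻⁶. You get 1.5 × 10⁸ vg, whereas 300 nl from the vial gives twenty times that on each side.
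4. Take a few mice through all four weeks before committing the rest, and repeat this for new lots. These amounts are starting points without a dose-response curve behind them, and your construct may behave differently. Define humane endpoints first, then assess weight, respiration and activity every day, particularly from week two. Cut the dose if problems emerge late.
5. Get your contrast from histology. Perfuse, immunostain GFP and PGP9.5 to show fibers and ganglia, and suppress autofluorescence with 0.1% Sudan Black. Compare some scanned fields with confocal images. If the scanner misses axons, adjust staining and exposure before adding virus.
6. Examine the brainstems. GFP belongs in ChAT-positive ambiguus neurons. Cre-negative animals should be blank, as should the dorsal motor nucleus of the vagus, whose cardiac axons would inflate your counts.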